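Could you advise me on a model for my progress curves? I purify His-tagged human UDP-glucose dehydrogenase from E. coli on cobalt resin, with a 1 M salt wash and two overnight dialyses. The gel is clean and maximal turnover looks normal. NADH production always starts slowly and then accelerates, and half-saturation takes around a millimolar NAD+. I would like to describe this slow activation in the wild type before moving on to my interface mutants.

Curves like these arise when the enzyme leaves E. coli carrying UDP-4-keto-xylose, an inhibitor that stabilizes its inactive hexamer. Salt, dialysis and gel filtration leave it bound, creating the lag and inflating Km while barely affecting maximal turnover.

Repurify before modeling anything. Wash the resin-bound protein with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, without glycerol, until the 260 nm peak clears. After elution and dialysis, confirm that a boiled, centrifuged aliquot releases essentially no 262 nm absorbance and that the lag is gone. Treat every mutant likewise.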